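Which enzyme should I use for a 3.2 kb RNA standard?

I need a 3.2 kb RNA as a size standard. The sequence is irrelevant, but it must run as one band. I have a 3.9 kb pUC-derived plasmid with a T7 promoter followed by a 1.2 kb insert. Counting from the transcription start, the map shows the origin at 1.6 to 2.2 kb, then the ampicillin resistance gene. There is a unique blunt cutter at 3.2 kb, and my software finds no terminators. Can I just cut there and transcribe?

Best answer: The usual approach is to cut at the desired distance and collect run-off RNA, but your cut makes the polymerase cross the replication origin. A pUC-type origin can act as a T7 terminator even when software flags nothing. Plan on roughly half the polymerases stopping there, giving an extra RNA between 1.6 and 2.2 kb. Digesting longer or amplifying the same stretch by PCR should not help, because the sequence itself is responsible.

Keep the origin out of the transcribed region:

1. Measure from the transcription start, in the direction of transcription, to the origin's near edge. That is your maximum usable length, here 1.6 kb. For an RNA that fits, you would simply end the template with a cut or reverse primer.
2. Cover the shortfall by cloning at least 1.6 kb more DNA between promoter and origin. Adding 2 kb moves the edge to 3.6 kb, so you can end the template at 3.2 kb. Alternatively, amplify an origin-free region from another source with a T7 promoter on the forward primer.
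3. Check that the finished template has only one T7 promoter.
4. Run a small, DNase-treated reaction on a denaturing gel, since the new DNA could have its own stops.

The exact stopping site is not established, and efficiency may vary with the origin, its orientation, the polymerase and the conditions. To check your plasmid, look for a short band that lengthens with an upstream insertion but stays put when you cut farther downstream.

If you cannot redesign, gel-purify the full-length RNA and allow for the loss. Divide each band's intensity by its length to get S for the short product and F for the full-length one. The fraction terminating is p = S/(S + F).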